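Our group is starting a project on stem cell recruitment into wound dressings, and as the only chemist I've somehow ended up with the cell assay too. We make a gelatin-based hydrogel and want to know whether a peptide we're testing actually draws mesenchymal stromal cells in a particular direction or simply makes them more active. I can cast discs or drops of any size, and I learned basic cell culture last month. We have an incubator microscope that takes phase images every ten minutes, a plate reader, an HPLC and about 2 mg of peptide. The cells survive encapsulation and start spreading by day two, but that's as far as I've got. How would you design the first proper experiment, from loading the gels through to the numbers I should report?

I would compare a peptide gradient with uniform peptide, no peptide and a reversed gradient, to separate steering from general stimulation. Cast 5 µL drops on glass-bottom plates with about 200,000 cells/mL and a few inert beads to reveal gel movement. Let the cells spread for two days, then switch to 1% serum.

Run four conditions: no peptide, peptide in the bath only, peptide equilibrated throughout gel and bath, and preloaded gel in plain medium. Add PDGF-BB at 20 ng/mL as a positive control. Without potency data, pilot 0.01, 0.1, 1 and 10 µM, using frozen aliquots.

First check uptake and release in cell-free gels by HPLC. If gelatin binds your peptide, equal loading can still leave a gradient, so soak the uniform gels until the bath stops losing peptide. A small peptide can equilibrate across a drop within an hour or so, too quickly for these slow cells. If yours does, cast the gel between two reservoirs in a commercial chemotaxis slide, which holds a gradient much longer.

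Image every ten minutes for 24 hours and follow about 50 cells per condition with TrackMate in Fiji, using three gels in each of three independent experiments. If the cells barely move, soften the gel.

Report speed, percentage motile and forward migration index (displacement up the gradient divided by path length), with confidence intervals across experiments. Attraction gives a positive index that follows the gradient when reversed, while simple activation raises speed in uniform peptide with an index near zero. Report any drift in the uniform gels separately, since subtracting it could remove real attraction.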